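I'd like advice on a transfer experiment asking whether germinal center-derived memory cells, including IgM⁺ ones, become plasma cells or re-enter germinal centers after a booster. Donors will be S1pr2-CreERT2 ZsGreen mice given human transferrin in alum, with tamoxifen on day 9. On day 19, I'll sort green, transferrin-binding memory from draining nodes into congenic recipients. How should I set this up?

The donor sort matters most. Activated B cells turn green too, and as many as half of green memory cells have scarcely divided recently and may lack germinal center experience. Apparent re-entry could then be first entry. Your bait can enrich those cells, and dosing tamoxifen later won't exclude them.

Because this varies across labs, stain a few donors beside no-tamoxifen and alum-only controls. The label is probably adequate if green memory is mostly switched or CD80⁺ PD-L2⁺ and green activated cells are rare. Otherwise, sequence green IgD⁺ memory, and trust the label if substantial mutation is widespread.

If many sequences are nearly germline, use donors that also carry Vav-tTA and tetO-H2B-mCherry. Inject 2 mg doxycycline intraperitoneally on day 6, continue with 1 g/L in 5% sucrose drinking water for six days, and give 12 mg tamoxifen by mouth on day 9. On day 19, sort CD38⁺ GL7⁻ ZsGreen⁺ cells with mCherry as dim as germinal center cells, omitting bait and isotype gates.

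Transfer equal numbers, boost, and score donor plasma and germinal center cells as progeny of predominantly germinal center-derived memory.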